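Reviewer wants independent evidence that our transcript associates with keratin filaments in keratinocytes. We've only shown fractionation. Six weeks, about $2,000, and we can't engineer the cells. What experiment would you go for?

I'd do RNA-protein proximity ligation on fixed keratinocytes. It detects endogenous RNA within roughly 40 nm of keratin and avoids the main objection to fractionation, which is that RNA can get trapped in an insoluble pellet.

Fix in 4% formaldehyde for 10 minutes, permeabilize, and hybridize 10 to 20 antisense oligos overnight at 37°C in 2x SSC with 10% formamide. Label them with digoxigenin, since endogenous biotin adds background. Then run PLA with mouse anti-digoxigenin and rabbit anti-keratin 14, or whichever keratin dominates your cultures. A starter kit, antibodies and oligos will take most of the budget, so get quotes now and end-label plain oligos with terminal transferase to save money.

Include sense probes, single primaries and, ideally, siRNA against the transcript. The crucial control is a similarly abundant mRNA that stayed soluble in your fractionation, because keratin is dense enough to give chance contacts. Allow two weeks for ordering, one for titration and two for three replicates of about 50 cells per condition.

If there's no clear signal by week four, switch to formaldehyde-crosslinked keratin immunoprecipitation with RT-qPCR against IgG and the control transcript, although solubilizing keratin is awkward. If you already have smFISH probes, combining them with keratin staining is cheaper, but needs a randomized-position comparison. Whichever you use, claim association rather than direct binding.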